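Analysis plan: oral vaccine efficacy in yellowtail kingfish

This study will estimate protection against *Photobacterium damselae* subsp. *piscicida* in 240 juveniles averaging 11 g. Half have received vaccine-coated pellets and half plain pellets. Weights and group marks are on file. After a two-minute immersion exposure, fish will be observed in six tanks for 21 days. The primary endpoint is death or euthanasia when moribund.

**Challenge.** Subject to ethical approval, a blinded operator will give every anesthetized fish one 1–2 mm tail incision immediately before immersion. Without an entry site, mortality is expected to be low and irregular up to 10⁷ CFU/mL, leaving too few control deaths for analysis. With one, it should depend on dose.

**Dose selection.** Because this expectation rests on sparse evidence, a pilot three weeks ahead will compare incised and intact unvaccinated fish. It will cover 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, each with about 20 incised fish across two tanks. We will require a rising response in both replicates and select for 60–80% mortality.

**Allocation.** Each tank will receive 20 fish per group, since transmission to uninjured fish is uncommon. Additional incised, sterile-bath fish in shared and separate water will distinguish transmission from handling losses.

**Estimation.** Relative percent survival will equal 100 × (1 − vaccinated mortality/control mortality), with group comparisons stratified by tank. Kidney culture and PCR will establish infection in moribund fish and survivors. The estimate may omit protection operating at the skin.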